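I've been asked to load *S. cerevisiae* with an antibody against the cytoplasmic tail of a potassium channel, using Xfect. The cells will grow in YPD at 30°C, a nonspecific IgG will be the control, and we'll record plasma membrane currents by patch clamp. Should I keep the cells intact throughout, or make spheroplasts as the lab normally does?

Stripping off a barrier when the cargo is bulky makes me pause, since bulk alone doesn't prove exclusion. Xfect carries even 465 kDa β-galactosidase into walled yeast about as well as into spheroplasts, by an unknown route. Where entry is the only reason for digestion, the effort is better spent on buffer and growth phase.

But my pipette has to seal against bare plasma membrane. The antibody might enter intact cells perfectly well, and I still couldn't record from any of them. No uptake result could change this choice, so I won't run that comparison. I'll make spheroplasts as usual, keep them osmotically supported, load them and record.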